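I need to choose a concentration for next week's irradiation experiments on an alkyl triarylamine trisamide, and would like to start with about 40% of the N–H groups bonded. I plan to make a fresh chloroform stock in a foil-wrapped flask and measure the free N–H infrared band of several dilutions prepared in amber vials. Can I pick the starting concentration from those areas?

Yes, the normal calculation will do. Free N–H loss gives merely an upper bound once illumination has oxidised some of the compound, but your choice depends only on protected solutions measured beforehand.

Obtain a reference from a sample dilute enough to be completely dissociated, and scale its free N–H area to each concentration and path length to get A₀. With each measured area A, calculate α = 1 − A/A₀. Plot these ordinary estimates of bonding against concentration, and start next week's work at the concentration where α reaches 0.40.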